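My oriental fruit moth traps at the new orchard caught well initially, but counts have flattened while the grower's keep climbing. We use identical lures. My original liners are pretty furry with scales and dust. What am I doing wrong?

Your liners have almost certainly lost their stickiness. Once scales and dust coat the glue, moths can land and leave again, so counts level off even as the flight builds. Replace them all now. From then on, check weekly and change them every two to four weeks, or sooner if a fingertip no longer sticks firmly. Beside dusty tracks or in a heavy flight, that may mean every visit.

To confirm it, you can leave a couple of old liners in place for a few nights and compare them with the fresh ones. Catches on the new liners should rebound quickly if the grower is still catching.

If they don't, check lure age, since identical lures may have gone out on different dates. Many standard ones last about four to six weeks, less in heat. Then compare placement with the grower's, aiming for about head height or a little above, with the entrances clear of new foliage. Swapping positions with one of their traps for a week will show whether they simply have a busier spot.

Mark the flat weeks as probable undercounts and use the grower's figures for spray timing over that stretch. Hanging the lure from the trap roof also makes liner changes quicker and keeps it out of the glue.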